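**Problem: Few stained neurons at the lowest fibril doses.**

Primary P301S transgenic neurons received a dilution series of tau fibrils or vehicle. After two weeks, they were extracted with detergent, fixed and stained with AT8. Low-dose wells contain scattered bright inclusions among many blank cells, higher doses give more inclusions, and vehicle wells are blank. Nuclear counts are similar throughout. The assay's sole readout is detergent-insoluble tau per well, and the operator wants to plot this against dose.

Most people would first subtract the vehicle background and plot the remaining signal as it stands. That is the right course here.

Blank cells need more thought when they serve as healthy controls for a functional measurement. Extraction can strip away diffuse and punctate AT8 staining induced by seeding, so such cells may be affected despite appearing clean. This assay, however, reports only insoluble tau. Removing the soluble pool is part of the measurement, and no cell is being assumed to function normally.

Continue as usual:

1. Keep detergent concentration and extraction time the same in every well.
2. Image at fixed settings that do not saturate the inclusions.
3. Apply one threshold, set from vehicle wells, and normalise the signal to cell count.
4. Plot the result against dose across independent cultures.

Sparse inclusions are expected with little seed. Seeding results vary between laboratories, so confirm that the curve repeats in your own preparations. Report the values as detergent-insoluble, AT8-positive tau. No additional staining is required.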